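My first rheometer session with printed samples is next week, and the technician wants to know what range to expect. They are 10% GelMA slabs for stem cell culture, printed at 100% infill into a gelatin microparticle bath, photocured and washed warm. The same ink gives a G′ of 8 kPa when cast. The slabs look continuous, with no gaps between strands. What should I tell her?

Tell her to prepare for roughly 400 to 550 Pa or lower, from dividing your cast modulus by 15 to 20. Slabs that look continuous can still be this soft, probably because embedded bath particles melt and leave microscopic pores. Routine dilution and porosity adjustments would predict nearly 3 kPa, which is likely several times too high. This is only an order-of-magnitude guide with little evidence across formulations. Bring castings and about three independent print batches, test them identically at 37 °C, and use the resulting ratio from then on.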